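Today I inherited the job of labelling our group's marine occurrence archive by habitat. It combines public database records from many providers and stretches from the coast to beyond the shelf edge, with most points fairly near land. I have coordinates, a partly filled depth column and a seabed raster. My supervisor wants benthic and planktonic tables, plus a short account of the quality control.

A sample from the seabed sits on the very line that a raster test uses to reject it. Cutting everything beneath that line could therefore take far more than I would guess, perhaps half my depth-bearing rows and mainly shelf ones. Benthic rows might make up only a twentieth of what is left.

My account needs two distinct entries. The first is for rows excluded because they claim more than 500 m while plotting inside that contour, likely a few in a thousand. The second is for raster disagreements, which I'll keep but leave unassigned.

With depths positive downward, I'll subtract the raster value from the recorded one and compare the difference with t, the reported depth accuracy. Anything within ±t goes to benthic, anything less than −t to planktonic, and anything greater than t is a disagreement. Rows lacking depths or pixels get their own counts.

Not everyone sees losses this large, so a random subset comes first. Then I'll vary t, map the disagreements by provider, and see where familiar bottom dwellers ended up.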